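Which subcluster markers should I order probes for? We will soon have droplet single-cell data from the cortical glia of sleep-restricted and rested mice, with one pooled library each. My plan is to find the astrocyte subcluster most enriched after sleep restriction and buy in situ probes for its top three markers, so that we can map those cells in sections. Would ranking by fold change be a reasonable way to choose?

Your ranking is only as useful as the subcluster behind it, so begin one step earlier. In mouse glia, Cmss1 and Cdk8 can be more abundant across cell types in one library and can distort the clustering. Your most enriched subcluster could partly reflect that offset, and a fold-change ranking could send you shopping for those very genes. Routine exclusion lists catch neither.

As a low-cost default, subset the astrocytes, find variable features, and remove the pair alongside your routine exclusions:

`VariableFeatures(ast) <- setdiff(VariableFeatures(ast), c(exclude, "Cmss1", "Cdk8"))`

Now run PCA, cluster, and rank the markers. Plot each candidate by library in the other glia as well, because a gene that rises everywhere is a poor guide to one astrocyte population.

The counts are still there, so either gene may turn up in the ranking. Its expression might even be real, but a single pool per group cannot separate sleep restriction from mice or preparation. Order probes for specific markers of the revised subclusters, and hold off on these two until replicate libraries support a sleep effect.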